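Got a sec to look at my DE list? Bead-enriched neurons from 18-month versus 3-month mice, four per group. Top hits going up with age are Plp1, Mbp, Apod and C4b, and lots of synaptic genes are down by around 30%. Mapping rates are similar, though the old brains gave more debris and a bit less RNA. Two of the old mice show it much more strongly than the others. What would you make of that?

My best bet is more myelin and glial carryover in the old preps. Plp1 and Mbp are oligodendrocyte transcripts, and Apod and C4b rise in aging glia, so you may be seeing real aging in the wrong cells. Extra glial RNA, along with poorer neuron recovery, would dilute synaptic genes across the board.

- Plot Mog, Mag, Mobp, Sox10, Aqp4 and Cx3cr1 per mouse, plus Cldn5 for endothelium. Carryover predicts that your two extreme mice have the most glial signal. Mbp and Mobp rising far more than Sox10 suggests myelin fragments.
- Check whether those two had the most debris or shared a prep day.
- Renormalize using broadly expressed neuron-specific genes. If the synaptic drop disappears, dilution is the likely explanation.
- Rerun with an oligodendrocyte score as a covariate, keeping all eight mice. Treat this as a sensitivity check, since the score is confounded with age.

I wouldn't report synaptic decline yet. Next time, use less tissue per debris removal, add myelin removal beads for both ages, and screen for Plp1 by qPCR before sequencing. Whole oligodendrocytes can also escape the non-neuronal antibody cocktail, so if Sox10 is high too, try anti-O4 bead depletion before that step. Not every lab needs it, so check purity and yield on a split prep first. If carryover persists, use sorted NeuN-positive nuclei or check key hits by RNAscope.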